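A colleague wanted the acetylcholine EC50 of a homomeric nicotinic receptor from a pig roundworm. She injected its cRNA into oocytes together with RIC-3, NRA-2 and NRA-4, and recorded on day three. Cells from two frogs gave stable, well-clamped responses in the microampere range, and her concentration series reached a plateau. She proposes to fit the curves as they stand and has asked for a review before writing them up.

A hasty verdict would reject these curves because several helpers were injected together, and would send her back for a screen she does not need. That objection belongs to receptors that give little or no current. A pool can then conceal a rescue that one member would have achieved alone, so candidates have to be added to RIC-3 separately before any is dismissed.

Her receptor gives microampere currents in both batches. There is no failed expression to explain, and she is making no claim about which helper is useful. Combinations can work perfectly well. Even if a simpler mixture gave more current, she already has enough to measure an EC50. She should go ahead with the ordinary analysis.

1. Apply the lab's usual criteria for leak and clamp quality, and check that responses recovered between applications. Lingering desensitization would distort the curve.

2. Measure each peak from the holding current just before the application.

3. Normalize each oocyte's peaks to its own maximal acetylcholine response, so that cells with different expression levels can be displayed together.

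4. Fit each cell with the Hill equation, response = maximum / (1 + (EC50 / concentration)^n), where n is the Hill slope. Inspect the fit at the foot and at the plateau.

5. Average the log EC50 values, calculate a confidence interval, and convert back to concentration. Show the two batches separately as well, so that readers can judge their agreement.

6. Report the Hill slope, holding potential, recording day, numbers of oocytes and frogs, and amount of every cRNA.

The write-up should describe the EC50 as measured with RIC-3, NRA-2 and NRA-4 present. It should not say that all three are required, since she did not test that. With that wording, her plan is sound and needs no further injections.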